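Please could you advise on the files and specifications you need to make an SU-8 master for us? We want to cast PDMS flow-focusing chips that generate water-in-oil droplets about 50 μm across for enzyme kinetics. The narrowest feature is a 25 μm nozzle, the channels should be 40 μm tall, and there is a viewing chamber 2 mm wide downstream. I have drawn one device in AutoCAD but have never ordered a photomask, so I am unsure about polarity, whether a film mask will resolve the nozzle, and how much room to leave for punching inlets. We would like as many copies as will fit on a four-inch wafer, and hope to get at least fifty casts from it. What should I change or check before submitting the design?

Your design should suit a single 40 μm SU-8 layer and a film mask. The main change I would make is to support the viewing chamber, because a roof 50 times wider than its height can sag and stick during bonding. Add 100 μm posts about 500 μm apart, and taper the entrance and exit to avoid trapping air.

Send a DXF or DWG at full scale with the units stated, plus a dimensioned PDF with the channels shaded. Use closed, zero-width polylines without overlaps or duplicates, and put the posts on a separate, labelled layer. SU-8 remains where exposed, so specify clear channels on a dark field, with opaque posts, right-reading with the emulsion down.

Film plotted at 20,000 dpi or more will resolve 25 μm, with edge errors of a few microns. Choose chrome if the nozzles must match closely. Your geometry is sensible for 50 μm droplets, but include 20 and 30 μm nozzle variants, and add inlet filters with gaps slightly smaller than the nozzle.

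Draw 1.5 mm pads for a 0.75 or 1 mm punch, chosen slightly smaller than your tubing's outer diameter. Keep ports 4 to 5 mm apart and at least 3 mm from chip edges and the viewing area. Leave 3 mm cutting lanes and stay within the central 80 mm, where thickness is most uniform. That fits about eight 15 × 20 mm chips, each worth labelling.

Request a height of 40 ± 4 μm with a measured value, a hard bake and a fluorosilane release coating. Fifty casts is realistic if you cure at about 65 °C, peel gently and avoid pressing a scalpel into the wafer. An epoxy mould made from an early cast is cheap insurance.

Finally, check the residence time against your kinetics. A 10 mm long chamber holds 0.8 μL, giving only about ten seconds at 5 μL/min, so slower reactions need a delay line or droplet traps.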